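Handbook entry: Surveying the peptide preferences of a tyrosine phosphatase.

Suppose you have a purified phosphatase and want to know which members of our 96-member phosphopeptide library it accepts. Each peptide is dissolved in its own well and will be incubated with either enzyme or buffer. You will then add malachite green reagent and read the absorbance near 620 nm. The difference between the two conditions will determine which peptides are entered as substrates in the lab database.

Use the ordinary comparison of enzyme with buffer. Library screens need more controls when they are read by antibody staining, because a peptide can bind less antibody while keeping its phosphate. Malachite green detects free phosphate, so this screen already measures a reaction product in solution. Controls for a hidden antibody epitope have no role in it.

1. Prepare the enzyme and peptides in phosphate-free buffer, using clean plasticware. The reagent responds to free phosphate from any source, including detergent residue.

2. Set up duplicate enzyme wells and buffer wells for every peptide. The buffer wells show how much free phosphate each peptide stock contributes, and the duplicates expose pipetting errors.

3. Include wells with enzyme alone, buffer alone, and enzyme plus a known substrate. The first two reveal the background from the protein preparation, and the third shows that the enzyme is working.

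4. Prepare phosphate standards in the same buffer. You need these to convert absorbance into an amount of product and to identify the linear range.

5. Incubate all reactions for the same time, add the acidic reagent to stop them, and allow equal time for color development. Uneven timing would create differences unrelated to the peptides.

6. Convert the readings to phosphate, then calculate release as phosphate in the enzyme reaction − phosphate in the matching buffer well − background from the protein preparation. This leaves the amount formed during the reaction. Repeat any reaction that reads above the linear range, diluting it before color development.

7. Enter a peptide as a substrate when both duplicates show release clearly above the scatter of the blanks. You have measured its product, so record the amount and the reaction conditions in the database.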